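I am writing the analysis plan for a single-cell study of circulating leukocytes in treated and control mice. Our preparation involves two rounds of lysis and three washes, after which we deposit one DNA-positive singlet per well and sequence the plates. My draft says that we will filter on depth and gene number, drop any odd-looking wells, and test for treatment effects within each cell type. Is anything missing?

Add a step for red-cell carryover, and expect it to be too common for your rule about odd wells. The DNA gate confirms that a nucleus is present, but it cannot exclude an accompanying red cell or reticulocyte. The leukocyte then satisfies your filters while its companion contributes globin, sometimes in very large amounts. Even with your preparation, this may affect about four wells in ten.

Specify a per-well score equal to the average of log(normalised counts per million + 1) for Hba-a1, Hba-a2, Hbb-bs and Hbb-bt. If its distribution has a peak near zero and distinct higher peaks, place tier boundaries in the dips. Otherwise, carry the numerical score forward.

State that wells will stay in whenever their leukocyte identity is clear and their non-globin depth is adequate. Put tier into the treatment model, because reads spent on globin are lost to other genes. Also commit to tabulating tiers by mouse, plate and treatment, and to repeating key tests in globin-free wells. Neither the expected frequency nor the gain from adjustment is well established, so report what these checks show.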